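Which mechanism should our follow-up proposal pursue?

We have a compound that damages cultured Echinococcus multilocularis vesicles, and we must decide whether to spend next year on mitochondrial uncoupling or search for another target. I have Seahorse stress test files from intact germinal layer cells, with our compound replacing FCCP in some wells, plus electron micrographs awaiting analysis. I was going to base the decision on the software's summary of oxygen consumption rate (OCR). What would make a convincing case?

Intact germinal layer cells can keep consuming oxygen at an unchanged rate after rotenone plus antimycin A, even though FCCP still stimulates and depolarizes their mitochondria. Your software labels that entire remainder non-mitochondrial. Its summary could therefore show almost no mitochondrial respiration, produce erratic ratios and steer you away from a real uncoupler.

Settle this first by running the inhibitor pair beside vehicle, with mammalian cells to show that the stocks work. The observation comes from just one laboratory, has no established cause, and should not be assumed for permeabilized cells, isolated mitochondria or other species. If your cells show a clear inhibited plateau, correct as normal. If they are unresponsive, leave out the pair, subtract no residual, and do not require your compound's effect to be abolished. Then build your case this way.

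1. Load adhesive-coated wells with cells equivalent to roughly 100 µg protein each. Supplement Seahorse DMEM with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine.
2. Find the FCCP optimum between 0.05 and 1.6 µM, probably near 0.4–0.5 µM. Titrate your compound independently, as it may need severalfold more.
3. Measure baseline, bring oligomycin to 1.5 µM, then deliver compound, FCCP or matched DMSO to different wells.
4. Take the readings immediately either side of that delivery and compute (OCR after − OCR before) / OCR before. Make sure the earlier reading is well above cell-free wells.
5. Include both controls on each plate, run three or more independent experiments, and report concentrations with responses.
6. Separately, expose cells to compound (initially 10 µM), FCCP or DMSO for an hour. Stain with 0.1 µM TMRE for 30 minutes, wash, and image around 30 aggregates per condition. Calculate integrated fluorescence divided by area for each.

Pursue uncoupling if OCR rises and TMRE signal falls relative to DMSO. Normal-looking mitochondria in your micrographs would not rule it out.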